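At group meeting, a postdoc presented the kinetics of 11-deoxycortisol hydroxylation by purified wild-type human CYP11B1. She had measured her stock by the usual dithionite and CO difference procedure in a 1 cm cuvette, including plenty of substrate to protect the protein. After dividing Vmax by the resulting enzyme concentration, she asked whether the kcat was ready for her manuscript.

A CO difference signal comes only from heme that has been reduced, and dithionite leaves part of CYP11B1 oxidized even with abundant substrate. Her concentration is therefore probably low and her kcat inflated. She should remeasure with 5 mM Cymal-5 and no substrate, checking in absolute spectra that the 392 nm band gives way entirely to 448 nm without a 420 nm bump. The micromolar stock concentration is then (ΔA450 − ΔA490) × dilution / 0.091. She could also omit dithionite and CO, saturate with 11-deoxycorticosterone, and use A393 × dilution / 0.096.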